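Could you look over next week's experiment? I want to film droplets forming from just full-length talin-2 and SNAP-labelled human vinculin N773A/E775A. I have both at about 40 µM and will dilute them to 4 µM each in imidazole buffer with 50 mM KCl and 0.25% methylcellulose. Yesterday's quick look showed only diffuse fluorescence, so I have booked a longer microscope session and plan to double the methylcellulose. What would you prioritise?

Postpone the session and rebuild the vinculin. Your mutant frees one of two head–tail contacts, and the remaining one keeps it from drawing autoinhibited talin-2 into droplets. Retain N773A/E775A and introduce K944Q, R945Q and K1061Q into the same full-length protein. Switching to the isolated talin-binding domain will not help. Then repeat at your present methylcellulose level, accounting for stock salt, and look after an hour at room temperature. Run your old mutant alongside to confirm the difference in your buffer, since this requirement comes from low-salt, crowded conditions in vitro.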